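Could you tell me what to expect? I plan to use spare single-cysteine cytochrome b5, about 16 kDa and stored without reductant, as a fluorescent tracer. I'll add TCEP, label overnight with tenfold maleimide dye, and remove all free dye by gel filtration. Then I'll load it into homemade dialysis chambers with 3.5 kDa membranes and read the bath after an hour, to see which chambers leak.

Most people would worry about unattached dye crossing the membrane, but your gel filtration deals with that.

More interesting is the long exposure to a reactive compound, which lets secondary sites react and produces a mixture that looks like one substance. That may well happen here. The cysteine of b5 can sit in a disulfide dimer that withstands TCEP and takes about 10 mM DTT to split, and overnight the dye reaches lysines. Anyone interpreting a binding signal by dye position would be misled.

That error needs a question that depends on position, though, and yours doesn't. Dye on a lysine is covalently held, and both monomer and dimer are far above your membrane's cutoff. Expect sound chambers to leave the bath at background, and leaky ones to make it fluorescent. Label as you intended, and reseal or discard any chamber that lets the tracer out.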